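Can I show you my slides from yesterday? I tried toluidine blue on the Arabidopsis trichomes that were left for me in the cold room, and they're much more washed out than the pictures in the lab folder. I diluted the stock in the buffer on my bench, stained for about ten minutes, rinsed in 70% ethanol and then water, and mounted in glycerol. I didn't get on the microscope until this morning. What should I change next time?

I can't see the slides here, but from your description the likeliest cause is the 70% ethanol rinse, which pulls toluidine blue out of walls quickly. A night in glycerol probably took out more, since the dye leaches into the mountant. Next time, rinse only in water, mount in water and photograph within about half an hour.

Ask how the trichomes were isolated, too. Ten minutes is enough for vortexed ones, but gently stirred ones stain slowly, probably because their walls are less damaged. If they were stirred, or nobody knows, allow an hour.

Book the microscope first, then wash the trichomes twice in water to remove their storage solution. Stain in about 0.05% toluidine blue, using plenty of dye and flicking the tube to separate clumps. Give them two brief water rinses, letting them settle or spinning gently in between. You should see purple to pinkish purple walls where there is pectin. Keep a drop of water handy for the coverslip edge, as these mounts dry quickly.

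The next suspect is your bench buffer. Salt competes with the dye for the wall, and a strongly acidic pH reduces binding. Use whatever the lab folder specifies, or plain distilled water if it doesn't say, and check your dilution against the concentration on the stock bottle.

To tell these apart in one go, stain one aliquot with dye in water and another with dye in your buffer, rinse both in water and look immediately. If both are good, the ethanol, overnight wait or staining time was responsible. If only the buffer one is pale, change the buffer. If both are pale even after an hour or two in dye, ask how old the trichomes are and what they were left in, because long storage, especially in EDTA or EGTA, can strip pectin. A hand section of fresh stem will check the dye: if that colours strongly within a minute or two, try ruthenium red on the trichomes. If they turn red, pectin is present and the toluidine blue conditions need adjusting. If that is weak too, you need a fresh trichome prep.

Don't throw out yesterday's slides if material is short. You can usually float off the coverslip, wash away the glycerol with water and stain the same trichomes again.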